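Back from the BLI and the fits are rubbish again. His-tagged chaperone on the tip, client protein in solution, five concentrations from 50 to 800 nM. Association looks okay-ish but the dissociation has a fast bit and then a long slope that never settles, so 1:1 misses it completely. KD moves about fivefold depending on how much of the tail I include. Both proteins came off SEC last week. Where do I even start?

Start by checking whether the client is sticking to the tip or aggregating on it. That is my best bet for the tail, although chaperones can be truly multiphasic.

1. Run 800 nM client on an unloaded tip. If it binds, add 0.05% Tween 20, 0.1% BSA (unless your chaperone binds it) and, on Ni-NTA, 10 to 20 mM imidazole.
2. Run a loaded tip in buffer alone. A similar slope means the chaperone is leaching. Subtract it, or move to biotin and streptavidin.
3. Cut loading to about a quarter. A smaller tail fraction suggests avidity or rebinding. Spin the client hard or repeat SEC, since oligomers can form in a week.
4. Compare 30 and 300 second associations. A tail that grows with contact time suggests aggregation or conversion to a tighter complex.
5. If the chaperone is an ATPase, fix its nucleotide state, for example with 1 mM ADP or ATP plus magnesium, because mixed states give mixed off-rates.

The first two take one run, so do those today. If both phases survive everything, fit plateau responses against concentration and report an apparent KD, provided the traces level off and approach saturation. Otherwise, use a solution method such as fluorescence anisotropy. A 2:1 model will fit better whatever the cause, so it proves little.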